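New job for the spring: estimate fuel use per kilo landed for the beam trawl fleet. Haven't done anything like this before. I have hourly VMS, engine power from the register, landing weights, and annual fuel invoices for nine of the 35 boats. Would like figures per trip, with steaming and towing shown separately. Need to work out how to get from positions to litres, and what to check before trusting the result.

Estimate hours in each activity, convert them to litres using engine power, and calibrate against the invoices.

Split the VMS into trips, remove harbour time, and separate towing from steaming using each boat's speed histogram. Large flatfish beamers typically tow at 5 to 7 knots, and small or shrimp boats at 2 to 4. Use reported speeds, since hourly straight lines understate distance, and flag gaps over two hours.

Check trips against landing dates, since a unit falling silent near port can merge two trips and turn dock time into fuel. Split where a boat vanishes inbound and reappears outbound with time to have stopped, and estimate arrival and departure from distance to the dock and steaming speed.

For each activity, litres are roughly hours × rated kW × load × 0.25. Start with assumed loads of 0.8 towing, 0.6 steaming and 0.15 idling. Then fit one multiplier to the nine boats' invoices, which also absorbs auxiliary use. Annual totals can't reliably separate towing from steaming, so vary those loads and report the split as modelled. A few skippers' litres per hour for each activity would firm it up considerably.

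Test by predicting each invoiced boat from the other eight. Errors within about 20% would be respectable, though individual trips will be less certain. Check that invoices cover all suppliers, that the nine span the fleet's sizes, and that registered power is realistic, as it can be understated.

Divide by each trip's landings, keeping live or gutted weight consistent. Expect roughly 1 to 4 litres per kilo for flatfish. For the fleet figure, divide total litres by total kilos.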